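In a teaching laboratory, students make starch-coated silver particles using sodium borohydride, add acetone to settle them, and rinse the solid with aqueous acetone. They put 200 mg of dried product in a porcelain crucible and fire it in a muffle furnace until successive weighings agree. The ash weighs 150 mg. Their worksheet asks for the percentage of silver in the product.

Follow each ingredient into the crucible. Starch burns away and silver stays. The reductant has turned into sodium borate, which can settle in acetone, outlast the rinses and lose only water during firing. Therefore silver mass = 150 mg − fired salt mass. Constant weight establishes only that the product is no more than 150/200, or 75%, silver.

For the actual percentage, digest a weighed portion in nitric acid, boil off nitrogen oxides in a hood, cool, and titrate with thiocyanate using iron(III) indicator. Percent silver = 100 × moles of thiocyanate × 107.87 / grams of product.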